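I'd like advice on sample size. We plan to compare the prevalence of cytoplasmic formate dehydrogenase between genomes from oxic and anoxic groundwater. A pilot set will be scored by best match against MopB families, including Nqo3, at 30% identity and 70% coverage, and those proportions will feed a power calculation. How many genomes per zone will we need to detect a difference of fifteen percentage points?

Your calculation will inherit any bias in what counts as a positive. Similarity scoring barely notices the loss of a single metal-binding residue, so inactive relatives get counted, and more sampling only makes the wrong figure more precise. Here the relative is Nqo3 of complex I. Because it is common in aerobes, it may inflate the oxic group more, creating a difference or concealing one.

Settle the pilot calls before choosing a number. Nqo3 enters the formate dehydrogenase bin despite having its own references, so align every hit, translated with selenocysteine preserved, against both families. Find the metal-ligand column from a known structure and keep only sequences with cysteine or selenocysteine there. Recount positive genomes in each zone, with and without unresolved hits. Run the power calculation on both versions, take the larger sample, and budget for the same inspection in the full survey.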